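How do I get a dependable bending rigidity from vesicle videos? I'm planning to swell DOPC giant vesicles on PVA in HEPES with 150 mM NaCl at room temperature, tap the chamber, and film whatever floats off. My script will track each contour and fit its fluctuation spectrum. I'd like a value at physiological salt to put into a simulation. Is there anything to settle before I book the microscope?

**Best answer:** Change how you collect them. Your fit assumes a freely fluctuating membrane, and a vesicle pressed against its neighbors doesn't have one. In your buffer, DOPC comes up as a crowd of hemispheres fixed to the PVA. The tap that gives lone vesicles in low-salt Tris will give you tight clumps.

Leave the chamber still, lower a pipette tip to just above the film, and gently move 200 µl of buffer in and out. Do this on a sparse coating: 5 µl of 1 mg/ml labeled DOPC, spread evenly over a circle 22 mm wide, vacuum dried for at least two hours and swollen for about an hour in 1 ml. You can expect free vesicles around 10–100 µm across with no visible defects.

Stay away from the sonic bath, too. A few seconds increases internal tubules, stuck debris and membrane fluctuations, and fluctuations are the very thing you're fitting.

Carry the pipetted sample in a cut tip to a chamber coated with 3 mg/ml beta-casein, and run your script on the isolated, clean contours.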